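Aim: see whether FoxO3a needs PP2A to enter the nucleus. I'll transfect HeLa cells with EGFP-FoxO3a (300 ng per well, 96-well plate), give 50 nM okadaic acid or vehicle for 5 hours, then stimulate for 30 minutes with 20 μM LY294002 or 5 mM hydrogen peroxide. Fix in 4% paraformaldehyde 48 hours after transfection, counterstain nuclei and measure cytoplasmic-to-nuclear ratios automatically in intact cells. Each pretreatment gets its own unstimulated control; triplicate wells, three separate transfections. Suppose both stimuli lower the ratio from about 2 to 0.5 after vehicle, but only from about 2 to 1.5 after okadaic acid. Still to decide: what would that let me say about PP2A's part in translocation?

This would support PP2A-type activity being needed for most of FoxO3a's nuclear entry under both stimuli. The ratio falls fourfold after vehicle but only about 1.3-fold after okadaic acid, from the same baseline.

Might 50 nM leave some PP2A active? It might, but that would make the block look weaker, so it cannot explain away the large effect seen. It only means the remaining movement need not be PP2A-independent. This dose largely spares PP1 in cells, although the close relatives PP4 and PP6 are also sensitive. I would write that efficient FoxO3a translocation requires an okadaic acid-sensitive phosphatase, consistent with PP2A.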